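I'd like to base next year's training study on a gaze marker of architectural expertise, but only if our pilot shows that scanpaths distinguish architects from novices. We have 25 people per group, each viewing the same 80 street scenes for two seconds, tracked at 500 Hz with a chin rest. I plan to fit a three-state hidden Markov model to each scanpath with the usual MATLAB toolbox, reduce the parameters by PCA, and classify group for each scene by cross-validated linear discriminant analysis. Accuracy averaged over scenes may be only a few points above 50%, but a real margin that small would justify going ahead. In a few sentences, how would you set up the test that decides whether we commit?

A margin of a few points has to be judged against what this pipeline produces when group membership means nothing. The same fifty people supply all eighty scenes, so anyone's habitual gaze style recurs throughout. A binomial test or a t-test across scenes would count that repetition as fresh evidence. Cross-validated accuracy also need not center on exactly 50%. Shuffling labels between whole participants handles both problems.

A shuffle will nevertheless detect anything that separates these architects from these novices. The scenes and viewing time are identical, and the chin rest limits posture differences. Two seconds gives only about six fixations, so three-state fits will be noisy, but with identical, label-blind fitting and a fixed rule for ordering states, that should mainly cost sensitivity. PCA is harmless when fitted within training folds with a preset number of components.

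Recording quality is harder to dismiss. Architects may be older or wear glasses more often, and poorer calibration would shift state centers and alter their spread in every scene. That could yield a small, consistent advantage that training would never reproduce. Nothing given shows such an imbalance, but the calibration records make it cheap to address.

There is also the question of what could change the answer with the people and recordings held fixed. The toolbox initializes each model randomly, so some of the noise in those sparse fits comes from the computation itself. Label shuffles reuse the fits and never display it. Keeping the best of several restarts may help, but quite different models can describe six fixations almost equally well.

With only a few points at stake, one seed might pass and the next fail. Nothing stated tells me how wide that spread is after averaging over scenes. It has to be observed by running everything again from the fitting stage.

I would list at least ten seeds beforehand and repeat the fitting, cross-validation and permutation test under each, using the same 2,000 participant-level shuffles for every scene and seed. Report all the runs, and commit only if they broadly agree and their average accuracy beats the 95th percentile of the matching shuffled averages. A few significant seeds among many failures would be too fragile to build on. As one precaution, compare calibration quality between the groups. I am fairly confident in this rule, though it could miss a very small true difference.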